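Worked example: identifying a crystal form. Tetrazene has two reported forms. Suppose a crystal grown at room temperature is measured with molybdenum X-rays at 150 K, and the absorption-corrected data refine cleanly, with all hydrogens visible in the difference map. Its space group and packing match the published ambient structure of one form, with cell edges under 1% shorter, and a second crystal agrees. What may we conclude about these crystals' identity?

The crystals grew at room temperature but were measured at 150 K, so it is worth asking whether cooling changed their form. To mislead you, a transition would have to convert both crystals into precisely the packing already known for one form at ambient temperature, while leaving them good enough to refine cleanly. A substantial rearrangement of a hydrogen-bonded solid usually causes cracking, twinning or split reflections, which would sit poorly with data that reveal every hydrogen. Gentler single-crystal transitions exist, but would ordinarily show up as a departure from the ambient structure in symmetry, cell or packing. Nothing here suggests one.

The slightly shorter cell edges do not point to a different form either. Contraction of under 1% over roughly 145 K is ordinary for a molecular crystal, and the matching space group and packing are much stronger evidence of identity than exact cell lengths.

You may conclude that both crystals are the known form of tetrazene whose published ambient structure they match, showing normal thermal contraction at 150 K. That identifies these two crystals; whether the entire batch is the same form is a separate question.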